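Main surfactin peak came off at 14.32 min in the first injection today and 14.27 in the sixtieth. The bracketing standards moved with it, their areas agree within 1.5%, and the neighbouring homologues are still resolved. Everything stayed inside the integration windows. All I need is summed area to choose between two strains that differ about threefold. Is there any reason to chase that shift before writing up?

No, write it up. A shift of 0.05 min over sixty injections is three seconds, or about 0.35%, which is ordinary drift from small changes in column temperature or mobile phase. The standards moved with the samples, the homologues stayed resolved and nothing left its window, so your peak assignments and summed areas hold. A 1.5% variation in standard area has no bearing on a threefold difference.

Sum the same homologues for both strains, and note in the methods that retention drifted by less than 0.4% and bracketing standard areas agreed within 1.5%.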